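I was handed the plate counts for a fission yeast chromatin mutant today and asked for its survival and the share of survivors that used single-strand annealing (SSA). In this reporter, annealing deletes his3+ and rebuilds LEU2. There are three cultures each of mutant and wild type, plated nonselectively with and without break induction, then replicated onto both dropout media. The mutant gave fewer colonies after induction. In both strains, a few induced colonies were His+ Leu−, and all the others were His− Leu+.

Before I divide anything, is growth a fair stand-in for repair here? It can mislead in chromatin or resection mutants, because a colony may hold a correctly rebuilt LEU2 and still fail on the leucine dropout. Such a colony has also lost his3+, so it turns up as His− Leu− and gets mistaken for end joining. If I had that class, I would sequence its junctions before naming a pathway.

But every His− colony on these plates grew without leucine. There are no double negatives for SSA products to hide among, and the His+ colonies still have the marker that SSA removes. I have nothing to reclassify, so ordinary plate scoring will do.

1. I'll convert each nonselective count to colonies per cell plated, using the recorded dilutions.
2. I'll calculate survival for each culture as its induced plating efficiency divided by its uninduced plating efficiency. That allows for any general plating defect in the mutant.
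3. I'll use the uninduced replicas to find how many cells were already His− Leu+. Scaled to the number of cells plated, that background comes off both the induced His− Leu+ count and the induced total.
4. I'll divide the corrected His− Leu+ count by the corrected total to get SSA among survivors.
5. I'll list the His+ Leu− colonies as having retained the marker, since plates cannot distinguish an uncut site from a rejoined one.
6. I'll show all three cultures per strain, with their mean and spread, and compare strains using cultures as the replicates.

Survival and SSA share will get separate columns, because a mutant can leave fewer survivors while nearly all of them use the same pathway. I wasn't asked about repair speed and won't make a claim about it. The counts in hand answer both questions, so I'll make the table this afternoon.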